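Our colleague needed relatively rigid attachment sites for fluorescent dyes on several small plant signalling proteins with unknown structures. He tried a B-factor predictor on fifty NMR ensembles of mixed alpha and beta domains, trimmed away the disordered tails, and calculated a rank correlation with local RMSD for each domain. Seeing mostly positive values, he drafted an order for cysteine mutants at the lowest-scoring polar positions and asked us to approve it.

Those trimmed domains still contain loops between their helices and strands. Loops generally vary more, so recognizing them could explain all his agreement. Before ordering, he should code sequence-predicted secondary structure as helix = 1, strand = 2 and coil = 3, and score it identically, averaging tied ranks. He should then subtract its correlation from the predictor's for each domain and apply a Wilcoxon signed-rank test. Unless the predictor wins significantly, he has no evidence that his chosen sites are more rigid than other polar positions in predicted helices.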